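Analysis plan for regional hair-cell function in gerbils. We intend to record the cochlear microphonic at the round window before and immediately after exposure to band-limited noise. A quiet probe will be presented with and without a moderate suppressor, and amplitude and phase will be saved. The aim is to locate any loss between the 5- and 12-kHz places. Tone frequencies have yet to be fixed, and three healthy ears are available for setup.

We will place the suppressor at each frequency of interest and set the probe to that frequency divided by 2.1, subject to a short pilot.

In chinchilla round-window recordings, the obvious choice of a suppressor beside the probe leaves a small residual, possibly because local currents cancel. With a 4-kHz probe, it lies about 18 dB below the probe-alone response, and the 2.1 ratio gives about 10 dB more. A similar loss of signal is a risk in gerbils, but we will not assume those sizes.

1. Separate speakers will deliver the probe at 30 dB SPL and the suppressor at 55 dB SPL.

2. The residual will be the vector difference between probe-frequency responses without and with the suppressor. Every condition will be repeated, and half the difference between repeats will estimate noise. A usable baseline must exceed noise by more than 6 dB.

3. In each healthy ear, we will spend a few minutes testing several neighboring frequencies, both at the 2.1 ratio and with the suppressor 43 Hz below the probe. Our own noise floor will determine the averaging.

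4. If only one spacing reliably passes, we will adopt it. If both pass, we will use 2.1. If neither does, we will improve the electrode or averaging before inferring damage or raising the suppressor level, since a louder suppressor may blur localization.

5. We will sweep the suppressor from 5 to 12 kHz with the chosen spacing, identically before and after exposure. Change will be 20 log₁₀ of the later residual magnitude divided by its baseline magnitude.

6. Changes will be plotted against suppressor frequency. In chinchillas the residual reflects the suppressor's place, and plotting wide-ratio data by probe frequency misplaces damage by about an octave. That dependence plausibly extends to gerbils at similar levels.

We will report losses only where the baseline passed, and provisionally assign them to the suppressor's place.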